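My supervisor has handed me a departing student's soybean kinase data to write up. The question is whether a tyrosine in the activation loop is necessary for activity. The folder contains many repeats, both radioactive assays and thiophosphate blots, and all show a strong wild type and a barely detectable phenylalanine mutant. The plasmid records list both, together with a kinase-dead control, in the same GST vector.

Every lane in this folder contains a GST fusion. The repeats therefore establish how one construct behaves, however convincing their number. Sharing a vector looks like a fair comparison, but wild type can be comfortable with either GST or MBP while a conservative mutant works only with MBP. GST dimerization might worsen a defect, or MBP might mask one. Neither explanation is established, and I have little evidence on how common this is.

Before writing "necessary", I will move all three inserts into an MBP vector and purify both series together, with independent repeats. Part of each batch will be cleaved and cleared of its tag. I'll assay autophosphorylation and substrate phosphorylation in the linear range with equimolar kinase. After subtracting the matching dead-control rate from each, I'll express the mutant as a fraction of its own wild type.

Near-zero fractions across the board would justify "necessary in vitro". A split larger than preparation variability would mean construct dependence, sending me to aggregation, stability and loop-phosphorylation checks. Meanwhile, my provisional sentence ends with "as a GST fusion".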